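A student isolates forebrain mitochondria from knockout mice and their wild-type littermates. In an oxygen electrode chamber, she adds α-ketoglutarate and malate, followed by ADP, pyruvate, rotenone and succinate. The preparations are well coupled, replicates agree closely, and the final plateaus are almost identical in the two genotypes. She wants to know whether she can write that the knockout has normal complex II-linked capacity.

**1. How does her final plateau arise?**

It arises from succinate oxidation in a chamber that still holds everything added earlier. Rotenone limits the formation of oxaloacetate from malate, but aspartate aminotransferase also sets the level of this potent succinate dehydrogenase inhibitor:

glutamate + oxaloacetate ⇌ α-ketoglutarate + aspartate

Glutamate removes the inhibitor, while α-ketoglutarate favours its formation. This probably explains why brain mitochondria started on α-ketoglutarate can lose two fifths or more of their succinate rate. The mechanism is inferred, and evidence on the size of the loss is limited.

**2. What can she conclude from the matching rates?**

She can report similar succinate-supported respiration in the presence of α-ketoglutarate, malate and rotenone, adding that inhibition may have masked a difference. A deficit of about a fifth can disappear under these conditions. Good coupling, ample ADP and close replicates do not rule out inhibition shared by both genotypes.

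**3. How should she compare capacity?**

Above all, she should repeat the runs with glutamate and without α-ketoglutarate. She starts with 10 mM glutamate and 2 mM malate, adds 2 mM ADP and 10 mM pyruvate, and records the complex I-linked rate. She then adds about 1.5 µM rotenone followed by 10 mM succinate and reads the plateau, having checked the doses by titration. Atractyloside then gives the non-phosphorylating rate.

A separate α-ketoglutarate run on each preparation gives the suppression as 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate). This may differ by genotype, so no fixed factor can repair her old data.

She compares absolute rates as well as respiratory control ratios, then confirms the result in a glutamate run with succinate added before rotenone. A succinate-specific deficit should spare complex I-linked and complex IV rates and raise the ratio of complex I-linked to complex II-linked respiration. Blaming the enzyme itself requires a direct assay. The genotypes may, of course, still match.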